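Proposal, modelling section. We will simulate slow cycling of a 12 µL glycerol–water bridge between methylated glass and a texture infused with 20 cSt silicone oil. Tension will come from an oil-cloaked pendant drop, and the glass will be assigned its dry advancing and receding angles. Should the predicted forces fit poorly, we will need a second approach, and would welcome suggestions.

Review. Many would blame a poor fit on the surface tension, but you are already measuring the cloaked value.

I would question the boundary condition, which is taken from a surface in isolation and applied where lubricant can reach it. A surface that receives oil without sustaining a film can become more resistant to contact line motion.

Your glass is such a surface, despite its chemical likeness to silicone. The model will give it too narrow an angle range. The tempting fallback, treating it as fully lubricated, would narrow that range further.

Expect transferred oil to roughly double the dry range, probably through ridge pinning. The glass's angle falls steadily on stretching and recovers on compression, without plateaus, and sliding is almost confined to the infused plate. Your next step should be to measure angle and radius at both plates and simulate a small ridge at each. Use γ cos θ = γog cos θog − γod cos θod, where θ is the apparent angle, og denotes oil–gas and od oil–drop. On the glass, estimate θog independently instead of setting it to zero, and solve for θod at every height.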